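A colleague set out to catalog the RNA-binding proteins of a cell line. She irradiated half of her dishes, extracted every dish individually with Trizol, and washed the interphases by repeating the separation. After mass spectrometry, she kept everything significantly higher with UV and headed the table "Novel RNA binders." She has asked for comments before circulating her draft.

That heading risks presenting uncrosslinked bystanders as discoveries. Their recovery climbs with irradiation too, even after repeated washing, and individually extracted controls cannot reveal this. She should retitle the table "UV-enriched candidates." She should then isotope-label two populations, irradiate one, and combine them equally before Trizol, so that free protein contributes alike to both labels. Finally, she should immunoblot matched portions of intact purified protein with and without RNase. Only a stronger normal-mass band after digestion earns the word "binder," while an unchanged band leaves the candidate undecided.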